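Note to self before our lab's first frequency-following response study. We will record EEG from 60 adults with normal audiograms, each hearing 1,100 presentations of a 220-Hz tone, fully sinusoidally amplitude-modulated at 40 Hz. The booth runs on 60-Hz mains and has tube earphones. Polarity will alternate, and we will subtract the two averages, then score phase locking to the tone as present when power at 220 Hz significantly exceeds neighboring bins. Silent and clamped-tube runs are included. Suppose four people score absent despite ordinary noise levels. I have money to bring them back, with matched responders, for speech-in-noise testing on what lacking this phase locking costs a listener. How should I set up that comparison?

Before matching anyone, I need to be sure that these four lack what I think they lack. Ordinary noise levels argue against bad recordings, although a weak response could still miss the threshold. Stimulus leakage would create false presence, and the clamped tube covers that. Mains harmonics fall at 180 and 240 Hz, clear of my bin. Subtracting polarities keeps the response to fine structure, so I haven't cancelled my own signal in the analysis.

Could the head cancel it, though? As I understand this response, the scalp signal sums several generators with different delays. At 220 Hz a cycle lasts about 4.5 milliseconds, so two comparable sources separated by about 2.3 milliseconds would oppose each other. That is a plausible delay between auditory brainstem stages. Small anatomical differences could put a few listeners in a notch at exactly my frequency, with every generator locking perfectly well. Such a notch would be stable, so repeating the same recording could simply make me more confident in a wrong label.

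Cancellation predicts that the response will return at nearby frequencies, whereas a real loss of phase locking should hardly be so narrow. My stimulus already offers a test, because full modulation puts sidebands at 180 and 260 Hz, each at half the carrier amplitude, and responses to both survive subtraction. The lower one sits on a mains harmonic, but 260 Hz is a multiple of neither 60 nor 40. A response there, missing with the tube clamped, would demonstrate phase locking to fine structure. Its absence would be less informative, since the sideband is weaker.

With normal audiograms, I think cancellation or a small scalp signal is much likelier than missing phase locking. Speech scores from four such people would not measure the cost of losing it.

So I won't book the speech comparison yet. I will examine 260 Hz in the existing data, then spend the recall money recording anyone still unresolved across a range of carriers. Only a loss across frequencies would justify matched speech testing.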